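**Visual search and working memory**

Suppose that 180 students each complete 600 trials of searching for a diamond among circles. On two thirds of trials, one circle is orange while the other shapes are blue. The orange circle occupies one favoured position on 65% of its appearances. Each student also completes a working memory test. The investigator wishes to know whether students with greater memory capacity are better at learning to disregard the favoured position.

The natural measure is suppression, S, the mean correct response time with the distractor at a rare position minus that at the favoured position. It serves well for demonstrating learning in a group. For comparing individuals it is ambiguous, because a student who barely notices orange has little interference to overcome, however well she learns. Any relation between memory and distractibility can therefore appear in S. Five steps guard against a mistaken conclusion.

1. **Measure capture.** Retain the all-blue trials and subtract their mean correct response time from the rare-position mean to obtain C.

2. **Estimate reliability twice.** For S, C and memory, Y, make thousands of random within-condition splits and average the corrected correlations, 2r/(1+r). Plot odd-trial against even-trial scores, and session against session where possible. Identify bivariate outliers with the minimum covariance determinant, using a prespecified limit such as a squared distance of 13.8, and estimate again without them. A few extreme students can account for most of the reliability of S. Present both estimates, since extreme scores need not be errors.

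3. **Avoid shared noise.** Both scores contain the rare-position mean, which inflates their correlation. Assign half of those trials to S and the remainder to C. Preferably, fit all three conditions and Y in a hierarchical model with correlated participant effects, which also addresses the confounding left by noisy capture scores.

4. **Adjust for capture.** Report the raw correlation alongside r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], with intervals. In the hierarchical model, evaluate this for every posterior draw.

5. **Repeat without the outliers.** Attribute the association specifically to learning only when it withstands both adjustment and exclusion.

An association lost on adjustment cannot separate learning from distractibility. Moreover, the expected correlation is limited to √(reliability of S × reliability of Y), making a null uninformative when reliability is negligible. Knowledge of these problems rests largely on one task with a single frequent location, so their severity should be checked in each dataset.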